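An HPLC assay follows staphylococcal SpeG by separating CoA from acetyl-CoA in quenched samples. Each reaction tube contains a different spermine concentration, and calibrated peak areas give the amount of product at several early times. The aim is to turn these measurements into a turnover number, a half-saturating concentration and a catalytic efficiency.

Product formed per unit time gives v, modeled as v = kcat·E·Sⁿ/(Kⁿ + Sⁿ). Here E is enzyme monomer concentration, S is spermine concentration, K is its half-saturating value and n describes cooperativity.

Spermine also binds between subunits, ordering a loop and altering assembly. Suppose this makes a fraction f of the enzyme fully active. Neglecting the rest, the chromatogram reports f·v. If enzyme arrives without spermine, f may be small and rise with S. The curve then looks lower, shifted rightward and sigmoidal, whatever the detector. Because efficiency is kcat/K, errors of tens-fold in each multiply to roughly a thousandfold.

It follows that f should settle before timing begins. Store enzyme in 4 mM spermine, make working dilutions in 0.4 mM, and pre-incubate at every test concentration until extra time leaves rates unchanged. Only then supply acetyl-CoA. Count carried-over spermine in S, quench near 10% consumption, and compare free n with n = 1.

This model is unproven, and other conditions may contribute, so inject matched reactions started with spermine-free enzyme too.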